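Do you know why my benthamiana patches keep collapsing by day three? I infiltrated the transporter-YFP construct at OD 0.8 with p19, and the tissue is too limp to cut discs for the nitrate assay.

My best bet is that you are expressing more transporter than the tissue tolerates. Overloading cells with a membrane protein often kills them, and OD 0.8 with p19 pushes expression hard. Drop the construct to OD 0.2 and p19 to 0.1, and cut discs at 40 to 48 hours, once YFP is visible.

The next candidate is a reaction to the Agrobacterium itself. Use fresh cultures, wash off the growth medium, and resuspend in 10 mM MES at pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. Stressed plants also collapse more readily, so use well-watered plants four to five weeks old, kept at 22 to 24 °C.

To tell these apart, infiltrate separate patches on the same leaf with the transporter at OD 0.1, 0.2 and 0.8, and free YFP at 0.8, keeping p19 constant. Include a buffer patch and repeat on three plants. If only transporter patches collapse, blame the protein. If free YFP does too, it is the bacterial load, while damage with buffer points to the plants or infiltration pressure.

Should low doses still kill the tissue, omit p19 or move to an estradiol-inducible promoter. For the nitrate assay, take only firm tissue away from the syringe mark, with controls from the same leaf, because damaged cells leak nitrate and leaves vary considerably.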